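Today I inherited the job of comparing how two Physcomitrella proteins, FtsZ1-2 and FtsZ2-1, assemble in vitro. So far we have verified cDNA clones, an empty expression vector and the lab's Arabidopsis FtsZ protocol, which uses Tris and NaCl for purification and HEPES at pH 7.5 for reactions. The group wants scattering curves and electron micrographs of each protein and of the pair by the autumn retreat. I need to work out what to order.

The detail that matters is that these are the moss isoforms. Both aggregate at neutral pH and at higher salt, and sodium inhibits them. Copying our Arabidopsis protocol or imitating the stroma would risk leaving me measuring precipitate. I need alkaline, sodium-free buffers from lysis onward.

1. I will remove the longer predicted transit peptides, 86 residues from FtsZ1-2 and 42 from FtsZ2-1, add a cleavable N-terminal His₆-SUMO tag, and express by autoinduction at 22–25 °C.

2. I will lyse and purify in 25–50 mM glycine pH 9.5, 50–150 mM KCl, 1 mM MgCl₂ and 5% glycerol, titrated with KOH. During tag cleavage I will include 0.5 mM GDP for stability.

3. It is unclear which gel-filtration or dialysis buffer suits which isoform. I will exchange aliquots into pH 9.5 with 150 mM KCl and pH 10.5 with 50 mM KCl, spin them, and choose whichever leaves more protein dissolved.

4. The essential assay buffer is **37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol**. I will add 5 mM GTP to 7.5 µM protein at 25 °C and follow scattering at 350 nm. I expect assembly above roughly 2 µM, a lag for single isoforms, and no disassembly within ten minutes. Hurrying it with lower pH or extra potassium would precipitate the protein.

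5. For grids, I will keep the glycerol, allow 5–10 minutes with GTP, adsorb for 30 seconds, wash three times with water, and stain with 2% uranyl acetate. FtsZ1-2 should give straight bundles and FtsZ2-1 thinner, mostly curved filaments. Samples without GTP should show neither.

6. I will compare the equimolar pair with each isoform at equal total protein, so that concentration cannot pass for synergy.

The solubility evidence is thin and qualitative, so I will start small. This recipe may not be optimal, and I cannot assume its rates apply inside chloroplasts.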